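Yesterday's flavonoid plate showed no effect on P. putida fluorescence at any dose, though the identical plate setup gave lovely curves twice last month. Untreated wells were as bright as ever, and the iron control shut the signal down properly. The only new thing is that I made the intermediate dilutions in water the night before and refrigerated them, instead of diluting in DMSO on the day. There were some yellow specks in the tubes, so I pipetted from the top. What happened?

Your flavonoid almost certainly precipitated. Many are barely soluble in water, especially cold, so the yellow specks were probably most of your compound. Pipetting from the top then delivered very little at every dose. Your controls show that the cells and reader were fine.

For the next plate:

1. Discard the aqueous dilutions and check that the DMSO stock is clear at room temperature. Warming the old tubes won't reliably restore the concentrations.
2. Make the series in DMSO on the day, as you did last month. Keep the final DMSO equal in every well, including controls, ideally at 1% or less (2 µL in 200 µL).
3. Add it directly to room-temperature medium and mix immediately. Inspect the top doses for crystals at the start and end.
4. Include cell-free wells at each dose, which reveal both precipitation and background signal.

If you want confirmation, spin down an old tube before discarding it and add DMSO to the pellet. It should dissolve to give a yellow solution. Should fresh dilutions also fail, make a new stock from powder, since the old one may have degraded.

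To save time on the day, you can freeze the DMSO series as single-use aliquots at -20 °C, protected from light. Record yesterday's plate as a dosing failure and leave it out of your dose-response analysis.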